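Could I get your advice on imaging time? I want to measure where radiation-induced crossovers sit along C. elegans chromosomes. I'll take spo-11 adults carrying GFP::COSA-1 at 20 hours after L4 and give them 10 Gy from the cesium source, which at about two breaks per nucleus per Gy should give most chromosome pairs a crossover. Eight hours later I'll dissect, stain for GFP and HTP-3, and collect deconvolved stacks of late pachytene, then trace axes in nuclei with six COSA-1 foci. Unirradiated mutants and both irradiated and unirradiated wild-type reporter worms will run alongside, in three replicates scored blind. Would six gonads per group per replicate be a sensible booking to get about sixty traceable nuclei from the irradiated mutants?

Your dose should supply plenty of six-focus nuclei. Twenty breaks over six chromosome pairs is about 3.3 per pair, so random placement leaves roughly 4% of pairs unhit and about 80% of nuclei with a break on all six. That is a ceiling for your assumed break rate, but worms convert scarce breaks into crossovers efficiently, and interference should hold most pairs to one focus. Selecting six-focus nuclei is therefore unlikely to leave you studying an odd minority.

Timing could undermine this if the nuclei you score had already lost the ability to make crossovers when irradiated. At roughly one row per hour, though, eight hours carries a band of nuclei from mid pachytene into the region where COSA-1 foci are bright. The most proximal rows may respond less well, which would trim your yield without removing the usable band. Occasional foci arise in spo-11 animals without irradiation, but they should almost never number six, and your unirradiated mutants will show that background.

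Tracing is the least certain factor. If each gonad offers 20 to 30 suitably staged nuclei and 70 to 80% have six foci, you have around 15 to 25 candidates. Eighteen gonads across three replicates then give roughly 270 to 450, so you need only about one in five to have axes you can follow end to end. That seems a reasonable demand of deconvolved HTP-3 stacks, even allowing for poorer resolution on the far side of the gonad.

Book the six gonads per group per replicate and run the experiment as designed. Taking sixty as your pooled target, it requires just three or four traceable nuclei from each irradiated mutant gonad.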